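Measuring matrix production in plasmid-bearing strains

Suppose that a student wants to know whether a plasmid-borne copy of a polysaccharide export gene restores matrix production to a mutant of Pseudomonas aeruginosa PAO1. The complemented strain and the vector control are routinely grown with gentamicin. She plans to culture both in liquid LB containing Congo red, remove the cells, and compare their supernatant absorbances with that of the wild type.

Supernatant absorbance shows how much dye remains dissolved, but it does not show why the rest has gone. Gentamicin precipitates Congo red in LB, as practical use of the assay, rather than controlled study, has shown. Under continued selection, the student could therefore mistake precipitation for restored matrix. The antibiotic must be left out of the assay.

Cultures are grown in Lennox LB with 40 µg/mL Congo red and any inducer for 3 days at 37°C, unshaken. They are then vortexed, pipetted to homogeneity and centrifuged at 14,000 g for 5 minutes. The OD490 of an identically treated, dye-free wild-type supernatant is deducted from each reading to give A. If bacteria-free dye medium reads M, the percentage bound is 100 × (M − A) / M.

Because unselected plasmids can be lost, endpoint samples are plated with and without gentamicin before any failure to complement is accepted. The student should keep her maintenance cultures on 50 µg/mL gentamicin and run all three strains, the blank and the reference medium without it.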